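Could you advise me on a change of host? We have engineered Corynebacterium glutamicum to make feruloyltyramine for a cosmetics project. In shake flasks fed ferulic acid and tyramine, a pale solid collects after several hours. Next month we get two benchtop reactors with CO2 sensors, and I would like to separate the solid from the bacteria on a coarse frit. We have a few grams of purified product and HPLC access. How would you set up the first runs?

Let the product precipitate on its own, and keep your purified material for HPLC standards. Using it as seed is the textbook move, but in E. coli cultures that tends to worsen filtration. It removes supersaturation without improving titer or averting the temporary loss of respiration. The evidence is slight and may not carry over to your host, so treat these runs as a check.

Use a defined medium at pH 7 and 22–28 °C. Feed ferulic acid with 10% excess tyramine, starting at no more than 5 mM/h, a rate suited to dense E. coli. Allow dissolved product to peak and fall. Give any CO2 dip several hours to recover, and slow the feed if it lasts while substrate piles up.

On harvest day, pull the broth through 16–40 µm sintered glass under vacuum. Time it, confirm that your cells pass, and measure recovery after washing with 2% HCl and drying. Should that fail, try seeds in one reactor, keep the other unseeded, and choose by filtration time and recovery.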